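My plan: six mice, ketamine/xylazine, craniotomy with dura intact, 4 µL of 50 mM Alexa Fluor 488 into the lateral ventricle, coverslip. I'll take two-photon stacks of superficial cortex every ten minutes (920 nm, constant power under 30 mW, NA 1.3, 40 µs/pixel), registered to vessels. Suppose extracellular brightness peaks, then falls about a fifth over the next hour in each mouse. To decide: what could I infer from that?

Each late stack is compared with the same field at its peak, so the question is what changes during that hour besides the amount of dye.

Bleaching accumulates with scanning, and 40 µs is a long dwell time. However, two-photon excitation is confined to the focus, and this small, photostable dye exchanges over 100 µm in roughly a minute. Ten-minute intervals allow replenishment from a much larger unscanned pool, making a cumulative 20% loss unlikely.

Constant power and vessel registration do not guarantee constant optical efficiency. Because excitation is quadratic, about 10% less light at the focus would explain the whole fall. Bleeding or dural clouding could do this, but would usually cause patchy dimming or blur. Stable sharpness would argue against it, and a stable red reference in the tissue would test it directly.

Extracellular volume also need not cancel. Where spaces are unresolved, shrinkage from 20% to 16% of tissue volume could give the same dimming at unchanged concentration. That is substantial in healthy, steadily anaesthetised cortex, although plausible if ketamine/xylazine wears off or the tissue becomes hypoxic.

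With a clear window and maintained anaesthesia, the likeliest inference is modest net loss of dye from the imaged cortex, with removal exceeding delivery after the peak. The fall does not give a brain clearance rate or identify a route, because dye may still be arriving from cerebrospinal fluid while also diffusing into deeper tissue.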